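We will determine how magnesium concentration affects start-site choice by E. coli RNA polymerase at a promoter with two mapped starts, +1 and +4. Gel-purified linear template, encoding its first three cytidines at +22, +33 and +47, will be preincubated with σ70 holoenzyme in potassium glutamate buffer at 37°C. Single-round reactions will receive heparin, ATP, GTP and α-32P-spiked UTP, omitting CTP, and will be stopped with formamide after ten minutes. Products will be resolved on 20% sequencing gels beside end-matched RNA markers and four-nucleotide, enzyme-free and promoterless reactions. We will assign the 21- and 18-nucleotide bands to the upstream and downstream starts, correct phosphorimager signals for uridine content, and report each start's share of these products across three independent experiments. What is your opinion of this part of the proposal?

Leaving out CTP turns start-site choice into a length measurement, provided that both transcripts stop at the same template position. Your sequence meets that condition. With the first cytidine at +22, both should halt at +21, giving 21 and 18 nucleotides. Both are long enough for polymerase to have escaped the promoter, and they lie above the usual range of abortive products.

The most obvious threat is leakage through the halt. Trace CTP or misincorporation over ten minutes could permit readthrough, and magnesium could alter its extent. However, the next stops would give products of 32 and 29 nucleotides, then 46 and 43, none of which overlaps your bands. The two halted complexes also share the same RNA 3′ end, hybrid and downstream DNA, so they should leak at similar rates, leaving their ratio largely intact.

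Magnesium also promotes cleavage of backtracked RNA, which could in principle shorten the upstream product to 18 nucleotides. With ATP, GTP and UTP still present, though, cleaved transcripts should extend back to the halt. Substantial trimming or slippage would probably produce neighbouring bands, which a 20% gel resolves. Your end-matched markers address the effect of terminal phosphates on the mobility of short RNAs, while the four-nucleotide and promoterless lanes help expose unrelated products and initiation from template ends.

For quantification, heparin prevents recycling from favouring either start, and the uridine correction handles unequal labelling. Nucleotides and glutamate bind some magnesium, so the free concentration will be below the amount added, but at fixed buffer and nucleotide concentrations this affects the scale of the response without changing its direction. Reporting shares also cancels any general effect of magnesium on polymerase activity.

I would go ahead with this section as written. I am fairly confident that the risk of misassigned or selectively lost products is small, and that the two bands will show how magnesium changes each start's contribution to productive transcription under your reaction conditions.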